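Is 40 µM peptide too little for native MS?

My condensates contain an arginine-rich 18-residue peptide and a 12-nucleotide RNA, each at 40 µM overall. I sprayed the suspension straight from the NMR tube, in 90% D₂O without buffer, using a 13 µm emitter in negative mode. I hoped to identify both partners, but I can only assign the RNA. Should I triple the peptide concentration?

Keep the concentration and remake the mixture in H₂O first. Heavy water itself can make peptides and proteins practically invisible as negative ions, probably because sodium adducts split their signals. It largely leaves RNA, neutral polysaccharides and extremely acidic proteins alone. Compare the two solvents with equally sized emitters in both polarities. A peptide loss mainly confined to negative mode in D₂O, with extra adducts, supports this explanation. If you need D₂O, expect partial improvement from a roughly 1 µm emitter, ammonium acetate or in-source activation, which may also disrupt binding.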